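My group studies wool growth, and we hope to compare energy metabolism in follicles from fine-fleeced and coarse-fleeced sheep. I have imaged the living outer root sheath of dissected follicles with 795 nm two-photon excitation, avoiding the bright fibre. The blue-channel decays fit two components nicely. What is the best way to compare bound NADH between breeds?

Collect new images near 730 nm. Even away from the fibre, sheath cells hold abundant keratin among their mitochondria. Its blue fluorescence, lasting around 1.5 ns, mimics bound NADH in a perfectly good fit, and the problem worsens quickly from roughly 780 nm. This is less well established in follicles, so run a 725–810 nm series on sheath cells and sheep fibroblasts. Suspect keratin if only the sheath lifetimes head toward 1.5 ns. Compare sheath keratin between breeds by immunoblot, because a difference could masquerade as metabolism. Shorter excitation only reduces the interference, so report apparent free-to-bound ratios.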